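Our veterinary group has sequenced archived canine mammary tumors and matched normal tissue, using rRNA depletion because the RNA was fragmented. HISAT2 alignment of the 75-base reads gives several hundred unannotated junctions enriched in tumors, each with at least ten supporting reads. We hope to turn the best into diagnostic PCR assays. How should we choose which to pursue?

Run EASTR on all tumor and normal alignments before ranking anything. Your libraries contain abundant intronic repeats, and HISAT2 can fabricate an intron by dividing an unspliced read between similar neighboring copies. Such errors recur and can carry canonical motifs, so demanding more reads will not eliminate them. EASTR compares the sequences around both splice sites and counts their genomic copies. Drop the alignments it flags, compare flagged fractions between tissues, and recalculate enrichment. Choose assays from what remains, remembering that passing the screen does not prove a junction real.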